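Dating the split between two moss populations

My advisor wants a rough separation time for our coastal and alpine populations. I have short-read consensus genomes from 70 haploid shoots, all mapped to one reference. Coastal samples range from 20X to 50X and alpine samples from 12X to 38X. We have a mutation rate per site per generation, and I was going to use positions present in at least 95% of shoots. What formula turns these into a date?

Best answer: Use T ≈ (Dxy − ancestral π)/(2μ) generations, assuming no later gene flow. Mean present-day π is a rough substitute for ancestral π.

Your inputs need attention first. Shallower genomes miss differences, distorting both terms, probably most in the alpine group. Your 95% rule can conceal this by preferentially deleting variable positions. Applying an ordinary mutation rate to the reference-like remainder would tend to make the split too recent.

Drop that rule and mask poor calls shoot by shoot. For every pair, divide mismatches by all positions both have called, invariant ones included. Graph depth against reference distance and against mean distance to a fixed panel equally related to both populations. Keep shoots on the plateau, whose start you must find yourself, then average within populations for π and across them for Dxy.

Check the leftover slope, because your subtraction is sensitive to small errors. If fewer than two alpine shoots qualify, report their diversity relative to depth-matched coastal shoots over the same regions, and sequence deeper before dating.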